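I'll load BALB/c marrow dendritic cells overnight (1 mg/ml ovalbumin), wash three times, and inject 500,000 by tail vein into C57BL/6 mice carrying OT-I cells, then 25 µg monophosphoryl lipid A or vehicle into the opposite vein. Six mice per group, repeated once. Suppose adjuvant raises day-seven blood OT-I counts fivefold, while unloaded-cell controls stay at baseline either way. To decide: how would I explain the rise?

Let's follow the ovalbumin. Overnight, some enters the BALB/c cells, while most stays in the medium. Could enough free protein survive washing to explain the response? If each wash leaves roughly 1 to 2%, we inject around a nanogram or less, far below the usual requirement for priming with soluble ovalbumin. The meaningful dose travels with the cells.

Next we ask who can show it to OT-I. These T cells recognise SIINFEKL on H-2Kb, and our H-2d donor cells have no Kb. As they die or shed material, helped along by host NK attack, recipient dendritic cells collect the antigen and cross-present it. Without a strong maturation signal, that tends to produce limited expansion and poor T cell survival.

Now we add monophosphoryl lipid A. Using the opposite vein doesn't keep it from the donor cells, which also have TLR4, so could they be its real target? They may well respond, but extra costimulation on a cell lacking the right peptide-MHC complex does little for OT-I. They would have to drive most of a fivefold rise indirectly, through cytokines or altered antigen release. We have only half a million of them, scattered and soon rejected, while the same dose directly reaches the host's much larger responsive population, including the cells actually presenting. A donor contribution is possible, but unlikely to dominate.

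Finally we reach the blood count. The unloaded controls stay flat with adjuvant, so inflammation and the mismatch alone are neither expanding nor mobilising OT-I cells.

We would explain the rise as ovalbumin passing from the injected cells to host dendritic cells, which the adjuvant matures so that they cross-prime more effectively, improving OT-I proliferation and survival. The BALB/c cells serve mainly as antigen carriers.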